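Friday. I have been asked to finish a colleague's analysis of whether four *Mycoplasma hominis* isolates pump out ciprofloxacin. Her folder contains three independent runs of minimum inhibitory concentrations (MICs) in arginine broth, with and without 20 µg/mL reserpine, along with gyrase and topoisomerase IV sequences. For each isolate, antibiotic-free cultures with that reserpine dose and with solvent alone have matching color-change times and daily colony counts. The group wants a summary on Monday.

The 20 µg/mL catches my eye, because that amount inhibits *M. hyopneumoniae* even without antibiotic. In that species, the resulting late color change can pass for a lower MIC, so I would begin at 5 µg/mL and check growth. The false signal requires reserpine to slow the organism, however. These are *M. hominis* isolates, and each grows and turns the broth equally fast with and without the dose in question. I have no reason to reduce it or repeat her plates.

I will analyze the data in the ordinary way. For every isolate and run, I divide the ciprofloxacin MIC without reserpine by the MIC with it. Ratios that consistently reach four count as evidence for efflux. A single doubling dilution is within normal assay variation.

Next to each ratio I will list any gyrase or topoisomerase IV changes, since altered targets could explain resistance that remains. Monday's summary will describe responders as having reserpine-sensitive resistance consistent with efflux, with the transporter unidentified. For any others, I will write that this assay did not detect it.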